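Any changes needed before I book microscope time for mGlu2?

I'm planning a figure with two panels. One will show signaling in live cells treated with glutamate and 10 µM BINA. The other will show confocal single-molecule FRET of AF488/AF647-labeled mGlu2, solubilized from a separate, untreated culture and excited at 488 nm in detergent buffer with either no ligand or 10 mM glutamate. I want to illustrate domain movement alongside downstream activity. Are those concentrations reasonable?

Keep your concentrations and run both panels as written. BINA becomes an issue when it goes into a solubilized mGlu2 burst sample excited at 488 nm. There it raises background, going by bench observations that haven't been quantified, and you would use 1 µM with AF488.

Your single-molecule wells get only buffer or glutamate, and that receptor comes from untreated cells. Nothing from the BINA stock, including its solvent or impurities, reaches the confocal volume. Book the microscope, record with and without 10 mM glutamate, and give the signaling cells their 10 µM BINA.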